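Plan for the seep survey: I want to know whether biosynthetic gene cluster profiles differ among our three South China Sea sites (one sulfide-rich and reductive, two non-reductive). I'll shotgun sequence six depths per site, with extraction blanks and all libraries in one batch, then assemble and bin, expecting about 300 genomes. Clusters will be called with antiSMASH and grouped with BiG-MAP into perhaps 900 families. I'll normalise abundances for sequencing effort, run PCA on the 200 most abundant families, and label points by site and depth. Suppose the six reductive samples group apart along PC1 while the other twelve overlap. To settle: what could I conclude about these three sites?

Your final number is the share of reads matching each cluster family, so it helps to follow what drops out on the way. Extraction leaves behind tough cells and DNA stuck to minerals, and sulfidic sediment may behave differently from the others. Blanks reveal added DNA but cannot reveal these losses. However, to create the split, extraction would have to reshape similar communities consistently at all six depths. With comparable library quality, that is much less likely than a real difference between such contrasting sediments.

Assembly and binning then lose rare organisms, repetitive clusters and many plasmids, while antiSMASH misses unfamiliar pathways. If each sample were scored only against its own genomes, uneven recovery could look like absence. Mapping every library to the same pooled family catalogue in BiG-MAP largely removes that problem. It is worth reporting the mapped fraction per site, because normalising for sequencing effort does not correct for uneven representation in the catalogue.

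The last loss is the roughly 700 families excluded from the PCA. They could hold a different pattern, perhaps one distinguishing the two non-reductive sites. But ranking by overall abundance ignores site labels and keeps the best-measured families, which would usually dominate an unscaled PCA anyway. Adding the rare ones is unlikely to erase a clean separation of six samples from twelve, and rerunning with all 900 is an easy check.

You could conclude that, across the sampled depths, the reductive site has a distinct relative abundance profile of the dominant recovered cluster families, while the other two are not resolved by this analysis. The loadings will show which families contribute. This describes biosynthetic potential, probably reflecting which organisms live there, and does not measure metabolite production. Redox conditions are a plausible explanation, but six depths at one reductive site cannot separate them from that site's other features.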